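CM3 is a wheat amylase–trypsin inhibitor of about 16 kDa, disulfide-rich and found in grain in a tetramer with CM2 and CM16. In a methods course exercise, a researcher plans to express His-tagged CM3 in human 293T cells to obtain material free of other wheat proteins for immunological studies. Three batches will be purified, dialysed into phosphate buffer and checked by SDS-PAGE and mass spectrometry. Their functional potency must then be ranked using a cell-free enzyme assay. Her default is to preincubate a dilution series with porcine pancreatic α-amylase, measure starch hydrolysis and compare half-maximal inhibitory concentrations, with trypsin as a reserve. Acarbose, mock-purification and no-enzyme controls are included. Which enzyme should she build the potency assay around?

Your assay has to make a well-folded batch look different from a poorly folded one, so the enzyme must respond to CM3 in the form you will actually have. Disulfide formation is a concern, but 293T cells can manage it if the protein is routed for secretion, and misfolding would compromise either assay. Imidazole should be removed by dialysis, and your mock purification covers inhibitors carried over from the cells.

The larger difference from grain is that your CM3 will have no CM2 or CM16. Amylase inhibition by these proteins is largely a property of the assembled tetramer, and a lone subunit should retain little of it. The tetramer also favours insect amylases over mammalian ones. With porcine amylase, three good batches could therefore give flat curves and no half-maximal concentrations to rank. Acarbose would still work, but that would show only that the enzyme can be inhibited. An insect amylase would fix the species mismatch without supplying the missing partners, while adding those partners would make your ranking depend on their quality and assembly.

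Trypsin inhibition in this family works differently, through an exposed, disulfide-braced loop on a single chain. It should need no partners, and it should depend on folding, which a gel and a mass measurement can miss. But an activity can survive the loss of partners only if CM3 had it to begin with, and knowing how its relatives block trypsin does not establish that. You need an enzyme that responds to this very subunit from this host, even if that means looking beyond the two on your list.

I cannot reason my way to that enzyme from the description. It has been found experimentally that CM3 made in 293T cells tends to show no inhibition of either amylase or trypsin, but can inhibit α-glucosidase. The basis for this is slim, and the cause of the missing activities has not been established. It does mean that your reserve assay could fail just as your default would, without telling you anything about batch quality.

I would build your assay around α-glucosidase. Preincubate it with CM3, add p-nitrophenyl-α-D-glucopyranoside, and compare initial rates of colour formation after subtracting your no-enzyme control. Keep the substrate near or below its Km so that competitive inhibition is not masked. Start with one freshly dialysed batch, and look for inhibition that rises with dose and is absent from the mock. When you have that, use the responsive concentration range to rank all three.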